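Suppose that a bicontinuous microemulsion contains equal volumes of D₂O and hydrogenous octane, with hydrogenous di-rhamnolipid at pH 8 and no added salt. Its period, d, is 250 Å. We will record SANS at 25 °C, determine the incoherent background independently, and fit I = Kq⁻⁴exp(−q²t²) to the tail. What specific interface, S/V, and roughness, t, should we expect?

Background subtraction is the familiar worry at high q, but here the background is determined independently.

Less obvious is that the equation settles part of the answer in advance. When an assumed part is wrong, the remaining parameters bend to accommodate it. Plant virologists meet this when counting the genomes that found an infection in a cell: assuming equal shares for two unequal colour reporters makes the count too low.

Our assumption is one blurred step between oil and water. Bulky hydrated headgroups probably form a third level and add high-q intensity, which the fit absorbs by reducing t and raising K, and hence S/V. We could mistake this for a sharp interface with unusually large area.

For oil fraction φ = 0.5, geometry suggests S/V ≈ 14φ(1−φ)/d = 0.014 Å⁻¹. Expect the fit to give roughly half as much again, near 0.021 Å⁻¹. That size is particular to salt-free, deprotonated di-rhamnolipid, which shows a broad shoulder of unsettled origin and may have no valid Porod region.

Plot q⁴exp(q²t²)I against q, varying the background and t within plausible limits. Only a plateau justifies quoting S/V and t, and then as apparent values. If the shoulder persists, withhold both. Report the peak's period and correlation length, with 0.014 Å⁻¹ as an optional, model-dependent estimate.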